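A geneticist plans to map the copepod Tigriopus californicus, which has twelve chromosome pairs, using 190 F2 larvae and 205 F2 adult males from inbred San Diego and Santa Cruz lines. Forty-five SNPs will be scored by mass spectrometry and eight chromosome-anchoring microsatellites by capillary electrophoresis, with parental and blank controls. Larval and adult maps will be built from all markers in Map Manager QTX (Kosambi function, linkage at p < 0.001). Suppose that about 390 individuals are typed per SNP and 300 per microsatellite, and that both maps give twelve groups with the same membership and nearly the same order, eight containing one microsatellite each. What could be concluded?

Both maps include the less complete microsatellites, so their agreement would not by itself rule out a shared distortion. However, 300 genotypes is about three quarters of the sample, or roughly 150 per map, which widens the error on a recombination estimate by only about 15%. Even if nearly all the failures were in the DNA-poor larvae, about 95 would remain, enough to detect reasonably close linkage. Missing calls mostly cost precision, and each group has at most one microsatellite among well-typed SNPs. Allele dropout could stretch an interval or swap close neighbours, but is very unlikely to produce the same false grouping in two separate samples. Rebuilding with SNPs alone is an easy confirmation.

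The samples also differ in more than DNA yield. The adults are all male and have survived to maturity, so selection could distort their ratios or associate unlinked regions. To change the grouping, that would have to join chromosomes in the adult map, and the matching larval map shows that it has not done so.

One error would not cancel between the maps. Female T. californicus lack crossing over, whereas a standard F2 analysis assumes recombination in both parents. Both maps will therefore give approximately sex-averaged distances, with short intervals about half their length in male meiosis. This affects the scale, but should leave group membership and broad order intact.

You could conclude that you have a reproducible framework map whose twelve groups very probably correspond to the twelve chromosomes. Eight are tied to known chromosomes by their microsatellites, while the other four are inferred from the matching count and remain individually unassigned. There is no sign that the missing genotypes or selection among adults have materially altered the grouping. Treat the few order disagreements as unresolved, and state the recombination model when you report distances.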